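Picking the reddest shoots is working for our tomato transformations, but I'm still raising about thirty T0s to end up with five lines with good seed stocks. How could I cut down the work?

Try picking evenly pink or moderately red shoots instead. The reddest are likely to be enriched for multiple insertions, and heavy betalain production can reduce vigour and fruit set, so you may be selecting against good seed parents. Check by comparing colour with seed yield in your records, or carry ten moderate and ten dark shoots through the next round.

The other likely loss is tetraploidy, which is common in tomato regenerants and gives sturdy plants with few seeds. Screen before potting, by flow cytometry if available, or by counting chloroplasts in about twenty guard cell pairs alongside a seed-grown diploid. Discard plants with clearly higher counts.

Take one shoot per explant so that events are independent, and keep those that root promptly on selection and show colour in both leaves and roots. Patchy shoots may be chimeras that won't transmit. If you mostly lose lines later to silencing or awkward segregation, add copy-number qPCR at this stage.

I'd then pot ten to twelve, holding spares in culture until you know your new success rate. Grow them as single stems, vibrate open flowers three times a week and stop them after three trusses. If seed-grown controls also set poorly, check for days above 30°C or warm nights. A valuable line with poor pollen can often be rescued with wild-type pollen.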